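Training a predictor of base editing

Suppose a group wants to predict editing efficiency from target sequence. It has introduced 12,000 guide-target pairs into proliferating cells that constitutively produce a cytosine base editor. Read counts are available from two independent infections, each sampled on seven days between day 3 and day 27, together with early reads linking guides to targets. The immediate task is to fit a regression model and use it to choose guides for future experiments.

First decide which harvests will supply the training labels, because a model inherits their errors. The final harvest is tempting, since edits do not revert. Yet from roughly three weeks onward, measured editing may decline and become less reproducible, perhaps because cells with little active editor take over. Large cell numbers offer no protection against such selection.

Using guides with at least 100 reads throughout, trace mean C-to-T conversion at positions 4–8 over time. Correlate the infections at each position, and correlate the days. Retain adjacent, mutually consistent harvests near the top of the curve. Days 10–17 are the likely choice, but support for that range is limited to one cell line, and later harvests belong in it if they remain stable.

For each infection, guide and position, the label is the sum of edited reads divided by the sum of all reads on retained days. Combine infections once correlation and mean squared differences show agreement, then divide by the guide's correctly paired fraction to correct for recombination. Fit the model to these values.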